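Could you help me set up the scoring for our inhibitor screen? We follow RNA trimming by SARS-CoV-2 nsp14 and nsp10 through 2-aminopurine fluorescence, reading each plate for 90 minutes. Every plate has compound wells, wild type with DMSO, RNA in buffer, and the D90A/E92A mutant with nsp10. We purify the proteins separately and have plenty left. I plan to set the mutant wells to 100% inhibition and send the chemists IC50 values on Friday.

Those IC50 values could be biased, because your reference for complete inhibition may still cut RNA. Labs disagree, for unknown reasons, on whether D90A/E92A is dead, so check your batch. Define zero activity with RNA in buffer. At matched concentrations, run nsp10 alone, each nsp14 variant alone, and each mixture, reading well past the wild-type plateau. A rise only on mixing supports intrinsic activity, though wild-type carryover remains possible. A comparable rise from one subunit suggests contaminating RNase. Then calculate percent inhibition from linear slopes as 100 × (v_DMSO − v_compound)/(v_DMSO − v_blank).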